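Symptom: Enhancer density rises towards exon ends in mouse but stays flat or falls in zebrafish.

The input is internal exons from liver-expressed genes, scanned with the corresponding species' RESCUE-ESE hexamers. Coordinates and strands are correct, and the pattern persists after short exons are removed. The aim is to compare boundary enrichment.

Using each species' own hexamers is customary, but it confounds prediction quality with biology. Zebrafish exon ends resemble mammalian ones, whereas their predicted motifs are largely C-rich, A-poor and biased towards amino acids scarce there. Dividing by core density leaves this bias intact.

Check each list's base content. Regress amino acid frequencies on distance from exon ends, then rank-correlate the slopes with codon enrichment in the list. If composition is unusual and the correlation positive, rescan both species with shared and human motifs, first confirming that these correlate negatively. Report the suspect hexamers separately.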